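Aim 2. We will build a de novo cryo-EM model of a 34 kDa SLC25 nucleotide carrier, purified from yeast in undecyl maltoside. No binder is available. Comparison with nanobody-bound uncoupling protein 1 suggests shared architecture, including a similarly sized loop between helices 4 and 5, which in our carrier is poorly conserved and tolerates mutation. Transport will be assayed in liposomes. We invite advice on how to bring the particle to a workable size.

Review: This aim treats the open choice as one of size, but the carrier will be seen only through its fixed relationship to the added piece. When a reference point shifts relative to the subject, combining images preserves the reference and washes out the subject. The obvious candidate, BRIL with its Fab, meets the size requirement, yet even optimised fusions can give maps too coarse for building, probably because their junctions bend. Choosing on mass alone could cost you the model.

I recommend writing in an epitope graft, for which your loop is well suited. Superpose the uncoupling protein complex on your carrier model and exchange the entire epitope segment, around 20 residues. Place the crossovers where the backbones coincide, retain helical register, and use no linkers. Inspect the flanking positions too, and restore the donor residues that support the loop or meet the nanobody.

Next, transfer the Fab-contacting framework residues of TC-Nb4 to that nanobody, preserving its antigen contacts, so that the universal NabFab can enlarge it. Include the anti-Fab nanobody to stiffen the elbow.

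State that this has delivered side-chain resolution for just one target, and name BRIL as the fallback. Your milestones should be wild-type-like expression and transport, coelution of all four components, and pilot detail within the carrier's helices.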